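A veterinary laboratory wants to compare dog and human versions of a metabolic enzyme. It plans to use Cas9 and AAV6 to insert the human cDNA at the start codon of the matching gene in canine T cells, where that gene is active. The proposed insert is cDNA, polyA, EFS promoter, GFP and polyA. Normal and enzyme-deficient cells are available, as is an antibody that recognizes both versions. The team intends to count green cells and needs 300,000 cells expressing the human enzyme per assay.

Fluorescence driven by a separate promoter shows that a cell contains the donor, whether or not the cDNA is expressed.

**1. Why might the green count mislead, and what should the team build?**

EFS may suppress the native promoter despite the intervening polyA, so a culture could be half green with essentially no human enzyme. The evidence is narrow, the mechanism is unconfirmed and some loci tolerate two cassettes, so this is a risk to test.

The safer insert is cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. One transcript then supplies both proteins. Use homology arms of about 850 bp and keep the AAV genome below about 4.7 kb. This reporter would not serve for selecting cells in which the gene is silent.

**2. How should the team validate a donor?**

Pilot it in deficient cells, because canine enzyme would mask failure. Include healthy, unedited and donor-only controls. Stain for the enzyme and compare intensity with healthy cells. Divide the background-corrected enzyme-positive fraction by the GFP-positive fraction, and trust GFP only if the ratio is near one.

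If it is low, run junction PCR or ddPCR with one primer outside the homology arm. Frequent correct integration without enzyme calls for redesign, since sorting would only collect nonexpressing cells.

**3. How should the full experiment be run?**

Divide the required cells by the measured enzyme-positive fraction. A fraction of 0.3 would mean plating one million cells. For an untested two-cassette donor, allow that the fraction may be near zero.

To save vector, titrate AAV6 in serum-free medium, adding it two hours before electroporation and restoring serum about four hours after adding virus. Finally, measure activity in both bulk and GFP-positive cells. For a cell-intrinsic function, expect bulk rescue roughly proportional to the corrected fraction.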